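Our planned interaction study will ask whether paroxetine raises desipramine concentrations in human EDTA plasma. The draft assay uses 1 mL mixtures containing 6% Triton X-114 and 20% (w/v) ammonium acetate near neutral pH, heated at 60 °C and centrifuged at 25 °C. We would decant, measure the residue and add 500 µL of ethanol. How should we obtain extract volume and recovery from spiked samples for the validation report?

Recovery is the amount found divided by the amount added. For a spike m, a final concentration C and a retained volume T in microlitres, it is approximately C × (T + 500)/m, with C expressed per microlitre.

Now write T = E + L, where E is surfactant-rich extract and L is leftover aqueous liquid. Calling T the extract volume assumes that L is negligible. At 20–30% ammonium acetate, however, the extract can sit between two aqueous layers, and decanting leaves the lower one. E is only about 100 µL, so each 10 µL of L inflates the reported volume by about a tenth. It also dilutes the extract, and any drug it carries is counted as extracted.

The simplest way to make L negligible is to use 10% salt, which puts the surfactant beneath a single aqueous layer. Taking average antidepressant recovery at 10% and neutral pH as 1, doubling the salt gives about 1.1, while raising the pH to about 10 gives roughly 1.3. The better procedure follows.

1. Mix 250 µL of plasma, 50 µL of internal standard, 300 µL of 20% Triton X-114, 400 µL of 25% ammonia and 100 mg of ammonium acetate.
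2. Vortex for 5 minutes and hold at 60 °C for 20 minutes.
3. Spin at 10,000 g for 5 minutes at 25 °C.
4. Decant, measure T, add 500 µL of ethanol and determine C.

Should either drug require more salt, count the layers in spiked plasma first. If the viscous phase is in the middle, decant and try taking out the bottom layer with a microsyringe. Compare volume, recovery and matrix effect with and without that step, including a 10% tube.

Your report can safely say, "We chose 10% salt because 20–30% can leave aqueous liquid beneath the extract near neutral pH." It would overreach to say that density explains all three layers, or that withdrawal eliminates the error before your comparison supports it. Validate the alkaline 10% procedure for this study.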